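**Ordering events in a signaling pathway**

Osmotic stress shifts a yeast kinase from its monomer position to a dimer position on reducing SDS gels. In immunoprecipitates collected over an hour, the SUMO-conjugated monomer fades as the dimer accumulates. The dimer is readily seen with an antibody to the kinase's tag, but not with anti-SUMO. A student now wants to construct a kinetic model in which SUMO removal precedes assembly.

The model needs a removal step only if SUMO actually leaves. The same blots could arise if modified subunits entered a dimer that concealed their SUMO. SDS-resistant assemblies can obscure one epitope on a membrane while displaying another, so tag staining cannot distinguish these explanations.

Before fitting anything, repeat the measurements on dissociated material. Collect immunoprecipitates with NEM to protect the conjugates, and reserve part of each for routine preparation. Incubate the remainder at length in reducing 2× SDS loading buffer. Determine the duration empirically, perhaps starting between 5 and 60 minutes at 95°C, and adopt the least treatment that returns nearly all dimer to monomer. Blot both preparations for tag and SUMO, looking about 15–20 kDa above the monomer per SUMO.

If dissociation restores a SUMO-protease-sensitive band at late times, the apparent removal was at least partly concealment. If the decline persists despite good monomer recovery and a working positive control, removal remains plausible. Masking has been described in few proteins, so let the paired samples decide.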